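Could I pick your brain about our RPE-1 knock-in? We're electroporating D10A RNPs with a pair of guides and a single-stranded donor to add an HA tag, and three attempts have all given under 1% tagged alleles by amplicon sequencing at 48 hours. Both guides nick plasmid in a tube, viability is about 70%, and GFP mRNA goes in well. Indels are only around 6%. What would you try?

I'd switch to wild-type or high-fidelity Cas9 with one guide cutting within 10 bp of the insertion. With only 6% indels, poor cutting in cells is your likeliest bottleneck. Test each guide using about 60 pmol Cas9, 120 pmol sgRNA and 200,000 cells, aiming for over 50% indels at 72 hours. If both fail, optimize RNP delivery, which GFP mRNA doesn't report.

Then add 50 to 100 pmol of end-protected donor with 40 to 60 base arms and a PAM-blocking mutation. If indels rise but tagging doesn't, use subconfluent cells and 1 µM AZD7648 for 24 hours, checking clones for large deletions.

If you need D10A, check that the PAMs face outward and the nicks flank the insertion, roughly 40 to 70 bp apart.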